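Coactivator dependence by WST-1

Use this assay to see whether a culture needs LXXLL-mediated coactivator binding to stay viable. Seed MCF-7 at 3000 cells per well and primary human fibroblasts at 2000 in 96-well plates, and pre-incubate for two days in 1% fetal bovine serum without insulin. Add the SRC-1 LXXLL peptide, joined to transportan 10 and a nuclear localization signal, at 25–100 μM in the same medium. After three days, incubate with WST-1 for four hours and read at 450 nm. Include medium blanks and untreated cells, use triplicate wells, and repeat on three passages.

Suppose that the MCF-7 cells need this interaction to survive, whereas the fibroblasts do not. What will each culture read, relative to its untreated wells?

Both cultures will probably read far below their untreated wells, approaching the medium blank at the higher doses. The fibroblasts might be expected to stay near 100%, but the carrier is itself toxic. Transportan 10 is an amphipathic peptide that permeabilizes membranes from roughly 5–20 μM upward, and 1% serum offers little protection against 25–100 μM. WST-1 cannot distinguish this killing from loss of coactivator binding, so even a greater fall in MCF-7 would not establish dependence.

Titrate downward from about 10 μM alongside an otherwise identical LXXAA conjugate, and measure LDH release within the first few hours. Interpret only doses at which membranes stay intact and the control peptide spares both cultures.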